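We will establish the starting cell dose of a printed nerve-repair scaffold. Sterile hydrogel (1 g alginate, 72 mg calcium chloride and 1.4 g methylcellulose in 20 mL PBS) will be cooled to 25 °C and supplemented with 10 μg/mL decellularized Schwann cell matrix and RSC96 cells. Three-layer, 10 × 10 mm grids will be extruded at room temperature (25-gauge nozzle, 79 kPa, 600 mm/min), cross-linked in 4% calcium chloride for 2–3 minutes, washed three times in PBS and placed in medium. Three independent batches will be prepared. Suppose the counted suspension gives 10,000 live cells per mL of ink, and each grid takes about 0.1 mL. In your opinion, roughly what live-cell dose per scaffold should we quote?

Your loading calculation gives 10,000 cells per mL × 0.1 mL, or 1,000 live cells per grid. To change that as a rough dose, processing would need to kill or remove something approaching half of them.

Extrusion is the first candidate. Assuming a needle about 0.25 mm wide and 13 mm long, 79 kPa gives a wall shear stress of at most roughly 0.4 kPa. That is below the several kilopascals usually associated with heavy damage, and exposure is brief and greatest only near the wall. The pressure itself is harmless, as is a short spell at room temperature. I would expect a minority of cells to be lost, roughly 5–20%.

The 4% calcium chloride bath is about 0.36 M and strongly hypertonic, so prolonged immersion would be damaging. However, yours lasts only two to three minutes, alginate binds some of the incoming calcium, and washing follows immediately. The calcium already in the ink, about 32 mM, is largely taken up by alginate or phosphate. Methylcellulose and the dilute matrix supplement are well tolerated.

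PBS also does more than rinse, since it can precipitate calcium phosphate and gradually soften alginate by withdrawing calcium. You might see some cloudiness, but three brief washes after such strong cross-linking should not dissolve the grids or release many cells. Methylcellulose leaches out over time while the cells remain trapped in the alginate.

I would quote about 1,000 live cells per scaffold, described as the nominal dose at loading. The number still viable just after printing will probably be a little lower, roughly 800–950, and a live/dead stain would let you state that percentage separately.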